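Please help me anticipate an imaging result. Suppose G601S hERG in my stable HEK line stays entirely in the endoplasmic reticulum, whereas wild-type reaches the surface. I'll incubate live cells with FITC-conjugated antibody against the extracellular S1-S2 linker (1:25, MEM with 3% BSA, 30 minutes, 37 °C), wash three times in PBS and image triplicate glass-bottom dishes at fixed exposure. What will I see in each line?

I start from what live-cell surface staining relies on: an intact membrane that excludes antibody, and an epitope accessible from outside. Healthy HEK cells provide the first, and the S1-S2 linker of surface hERG provides the second. In retained G601S, that linker faces the ER lumen, where antibody in the medium cannot reach it.

Could the mutant cells light up anyway? Surface staining is often done cold, whereas at 37 °C these cells keep taking up fluid, and 1:25 is a fairly generous dilution. To mislead me, though, uptake or sticking would have to rival specific binding to an overexpressed channel. HEK cells are not professional phagocytes and lack the Fc receptors that trouble immune-cell staining, while the BSA and washes limit adsorption. Thirty minutes of fluid uptake should give only a few faint puncta, further dimmed because FITC is quenched in acidic endosomes. Those vesicles do not deliver appreciable antibody to the ER. Dead cells can stain brightly throughout, but I would recognise and exclude them by their morphology or a viability dye.

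I also wonder whether the warm incubation could remove the wild-type signal through internalisation of antibody-bound channels. Some will move inward, but losing the outline would require most of the surface pool to disappear within half an hour. Surface hERG normally turns over across hours, so even with some acceleration from antibody crosslinking, I expect plenty to remain if imaging follows promptly.

I therefore expect wild-type cells to show a green, somewhat patchy outline at the plasma membrane, with some internal puncta. At the same exposure, G601S cells should be essentially dark, with no membrane rim and no reticular ER pattern, just autofluorescence, occasional faint specks and the odd bright dead cell. That difference will reflect surface expression, even if both lines make plenty of hERG.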